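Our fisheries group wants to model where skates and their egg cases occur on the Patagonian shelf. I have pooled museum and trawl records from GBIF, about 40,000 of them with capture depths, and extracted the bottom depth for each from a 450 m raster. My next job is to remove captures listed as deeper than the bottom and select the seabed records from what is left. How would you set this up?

Dropping every capture deeper than the raster is customary, but skates are caught at that very boundary, where minor errors can disqualify good records. Pooled shelf data can lose roughly half their records with depths and retain few benthic ones. Findings are mixed, so test a random subset of yours first.

Run two checks and publish both counts. For the first, exclude captures listed below 500 m but located inshore of that contour, which should remove very few.

For the second, take d = capture depth − raster depth, positive downward, with a tolerance t drawn from reported depth accuracy. Captures within ±t are benthic, those with d < −t are in the water column, and those with d > t get flagged and held out of the split, though kept on file. Count unmatched coastal points separately, and keep depthless records, marked and zoned by position, for coverage.

Map the flags, summarise them by source, station, decade, and zone, and try several tolerances without counting on recovery. Watch the egg cases especially. If many miss the benthic class, the filter may be carving false holes in your habitat map.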